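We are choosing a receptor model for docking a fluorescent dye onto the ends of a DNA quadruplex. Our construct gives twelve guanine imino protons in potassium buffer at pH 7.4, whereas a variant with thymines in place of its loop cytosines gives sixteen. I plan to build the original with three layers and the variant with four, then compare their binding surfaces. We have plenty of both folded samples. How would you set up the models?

Hold off on building different cores, because both molecules may have four layers. In the original, a C•C pair could cap an outer quartet and blur its four iminos beyond detection as the pair gains and loses a proton. Thymines would remove that process. With a three-layer model, you might dock onto a face that is actually buried.

Adjust the original, already folded, to pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, acquiring at 25 °C with no annealing in between. The acidic points matter most. Chilling is an unreliable substitute, since loop exchange can persist in the cold.

Use resolved aromatic peaks to verify that conformer proportions stay fixed. Then take the fullest imino spectrum and calculate A/(4a), where A is one conformer's total Hoogsteen imino area and a is its mean one-proton area. Verify the layers through cyclic H1–H8 NOEs.

Evidence for this behavior is narrow, so let your titration decide. If sixteen protons emerge within an otherwise preserved fingerprint, build four layers and consider a cytosine cap. If the DNA refolds, the acidic count cannot define your receptor.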